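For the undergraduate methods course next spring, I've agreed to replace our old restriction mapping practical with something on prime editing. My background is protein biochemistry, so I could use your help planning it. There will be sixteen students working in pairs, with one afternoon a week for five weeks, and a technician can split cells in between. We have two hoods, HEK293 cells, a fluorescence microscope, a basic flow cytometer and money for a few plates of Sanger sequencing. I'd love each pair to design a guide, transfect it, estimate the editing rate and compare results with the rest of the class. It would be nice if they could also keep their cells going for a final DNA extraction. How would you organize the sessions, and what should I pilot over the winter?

I'd have everyone convert an integrated BFP reporter to GFP, which suits both your microscope and cytometer. Check for a violet laser, although green alone is enough for scoring.

Design pegRNAs in week one using PrimeDesign, then order oligos. Clone by Golden Gate in week two, with the technician handling minipreps and sequence checks. Transfect in week three, two pairs at a time, and have the technician split cells after three days, freezing a pellet from each. Run flow and extract DNA in week four, setting up PCR for Sanger sequencing. Compare traces in EditR and pool results in week five.

Over winter, obtain or make the reporter line, then rehearse that exact schedule with PEmax, a published pegRNA and a no-guide control. Measure on days three and seven, since the edited fraction can fall after PEI transfection, probably because heavily transfected cells die or lag. If it does, use a gentler reagent or sequence the day-three pellets. Keep backup plasmids and edited pellets, and warn students that Sanger misses editing below about 5%.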